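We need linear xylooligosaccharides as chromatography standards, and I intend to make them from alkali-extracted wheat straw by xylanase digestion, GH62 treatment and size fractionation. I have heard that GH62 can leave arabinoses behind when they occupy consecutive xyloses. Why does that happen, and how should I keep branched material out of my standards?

The neighbouring side chain is probably responsible, but the mechanism is unsettled. It might physically obstruct the enzyme, or cleavage might just be slow there. What is known is that one GH62, at least, leaves these pairs after a full day, and that there is a GH51 that removes them. Findings vary among laboratories, so try both of your enzymes on known paired and isolated arabinoses. Then treat separate straw aliquots with each, keeping an untreated control. Scale up whichever digest debranches best, and bottle only fractions that match authentic linear references.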